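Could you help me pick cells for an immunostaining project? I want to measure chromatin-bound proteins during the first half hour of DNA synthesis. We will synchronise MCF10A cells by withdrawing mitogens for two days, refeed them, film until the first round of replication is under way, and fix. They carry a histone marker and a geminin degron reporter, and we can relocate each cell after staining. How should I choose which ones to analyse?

Choosing from the movies means using a visible landmark to locate an event you can't see, and this landmark earned its reputation in cycling cells. Such rules quietly assume that a new population behaves like the original one. Electrophysiologists meet this when they judge cortical layers by the depth at which slow brain waves flip polarity: the flip lies much deeper in rat pups, so the adult rule picks the wrong layer.

Your landmark is reporter onset, and your pups are the refed cells. Although onset and replication roughly coincide during steady cycling, MCF10A cells leaving starvation show detectable EdU only about an hour after onset. Nobody has established why. If you took the first 30 minutes after the rise, you would be describing cells with largely G1-like EdU levels as early S phase.

Measure the offset before choosing your window. Give filmed, refed wells a 10–15 minute EdU pulse, fix at once, and plot median EdU against time since onset, using 20-minute bins of more than 50 cells. Open your half-hour window where the median climbs and remains above reporter-low G1 cells. Provisionally, use 60–90 minutes after onset, stating that this is a population estimate based on limited evidence.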